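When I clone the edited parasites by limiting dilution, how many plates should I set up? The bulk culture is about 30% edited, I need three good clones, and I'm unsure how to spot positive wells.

Set up two 96-well plates at 0.3 parasites per well. In theory that gives about 50 positive wells, including roughly 13 true edited clones, so even half that recovery should be enough. Add a third plate if the edited parasites grow slowly, and clone soon, before wild type gains ground.

Assuming P. falciparum, count a mostly singly infected ring culture carefully, dilute serially, and plate 200 µL per well at 2% hematocrit. Change medium every three or four days and add a little fresh blood weekly. Seed two wells with 100 parasites each and leave two uninfected, to show what positives and negatives look like.

Start screening around day 14, continuing to day 28 for slow growers:

- I'd use a SYBR Green or Malstat LDH assay on a small aliquot, confirming hits by smear.
- With an inverted microscope, you can instead look for plaques at days 10 to 14. This needs undisturbed flat-bottomed plates at about 0.75% hematocrit, and a single plaque supports clonality.
- Yellowing medium and darkened blood are helpful but late signs.

Expand about 20 positives, including late ones, since edited clones may lag. Check by PCR for the edit and absence of the wild-type locus, sequence the edited region, and freeze each good clone promptly.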